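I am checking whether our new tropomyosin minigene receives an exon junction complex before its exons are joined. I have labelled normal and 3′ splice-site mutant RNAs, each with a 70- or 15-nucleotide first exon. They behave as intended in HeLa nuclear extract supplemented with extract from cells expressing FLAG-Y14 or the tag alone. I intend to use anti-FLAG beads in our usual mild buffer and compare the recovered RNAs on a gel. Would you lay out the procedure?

Your usual buffer is suitable. Mild conditions overstate deposition when eIF4A3 is the bait, because it also associates with stalled splicing complexes that carry no exon junction complex. That is when 1% Empigen BB is needed to remove loose association and leave the locked assembly. Your bait is Y14, which does not show that extra recovery, so go ahead as planned.

1. Set up all four RNAs with the FLAG-Y14 mixture and with the tag-only mixture. Include the tagged protein from the start, since it barely exchanges into finished complexes.

2. Splice for about two hours, then reserve an input sample equal to 12% of the volume going onto the beads.

3. Without crosslinking, bind to anti-FLAG beads in the cold. A suitable mild buffer is 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. Wash all samples equally in the same solution.

4. Digest beads and inputs with proteinase K, extract the RNA and separate it on a denaturing gel.

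5. For each species, subtract the tag-only signal from the Y14 signal, divide by the matching input signal and multiply by 0.12. This gives the fraction recovered.

6. Inspect the controls. Spliced mRNA with the 70-nucleotide first exon should come down clearly. Both spliced and stalled RNAs with the 15-nucleotide exon should be near background, because the complex sits 20–24 nucleotides upstream of the junction and they have no room for it.

7. Read the stalled 70-nucleotide version. Clear recovery above both the tag-only sample and the stalled short-exon RNA supports deposition before ligation.

The expected pattern rests on one substrate family, and your short-exon lanes will check it for this minigene. If they are clean, you can report the mild-buffer result as it stands.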